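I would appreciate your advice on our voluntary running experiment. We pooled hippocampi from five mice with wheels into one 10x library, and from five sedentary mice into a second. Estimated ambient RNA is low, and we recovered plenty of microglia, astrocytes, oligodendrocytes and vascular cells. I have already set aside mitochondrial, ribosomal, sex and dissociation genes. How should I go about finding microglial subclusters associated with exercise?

Every runner cell passed through the same library preparation, so its quirks can resemble exercise effects, even with little ambient RNA. Cmss1 and Cdk8 can rise this way. Remove them, plus Gm42418 and Malat1, from your variable genes before PCA.

That advice is observational, so check your own data before isolating microglia. Compare runners with sedentary mice within each cell type, looking for genes that more than double everywhere or fall below half everywhere. Exclude the unrelated ones, retain coordinated programs, and see which subclusters persist. Running acts systemically, so firm conclusions require replicate libraries.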